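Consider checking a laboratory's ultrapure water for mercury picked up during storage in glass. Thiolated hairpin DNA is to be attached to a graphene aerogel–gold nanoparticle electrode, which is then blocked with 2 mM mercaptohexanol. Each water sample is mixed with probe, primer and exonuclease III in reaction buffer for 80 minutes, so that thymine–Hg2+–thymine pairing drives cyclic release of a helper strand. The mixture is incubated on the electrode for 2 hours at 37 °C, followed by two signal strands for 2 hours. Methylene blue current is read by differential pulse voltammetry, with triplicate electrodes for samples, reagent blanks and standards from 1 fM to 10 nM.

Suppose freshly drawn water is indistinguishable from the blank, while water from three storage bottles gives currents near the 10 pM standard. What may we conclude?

A reading of 10 pM corresponds to about 2 ng/L, a plausible amount for water to acquire from glassware, closures or laboratory air. The question is whether something else could produce that signal.

Mercaptohexanol binds mercury strongly, so I would first consider whether the electrode steals the analyte. But mercury does its work during the 80 minutes in solution, and the electrode then captures the released helper strand. Later mercury binding cannot undo that release, and the standards undergo the same sequence.

Glass also sheds sodium, borate and silicate, which could affect the enzyme or hybridisation. These would have to compete with millimolar buffer and salts, whereas leaching should give roughly micromolar levels. They also do not stabilise thymine pairs as mercury does, so a false signal in all three bottles is unlikely.

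Background mercury in the reagents and diluent is a more realistic limitation. It probably exceeds the femtomolar standards, so a match to the blank cannot show that fresh water is clean to 1 fM. However, if background approached 10 pM, that standard and your stored samples would barely separate from the blank. Clear separation answers this concern.

You can reasonably conclude that the stored water has gained Hg2+, at roughly 10 pM if the standards were handled in the same volumes as the samples, while fresh water has none detectable above the blank. This measures mercury available to the probe, and does not distinguish the glass itself from residues, caps or air as its source.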